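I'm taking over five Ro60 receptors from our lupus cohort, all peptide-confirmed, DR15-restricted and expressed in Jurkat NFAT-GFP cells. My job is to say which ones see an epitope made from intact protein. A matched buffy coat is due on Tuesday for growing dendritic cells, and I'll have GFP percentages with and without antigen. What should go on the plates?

I should plate monocytes and PBMCs from that buffy coat beside the dendritic cells, and judge each receptor on a presenter that is silent until loaded. A Ro60 reporter can respond strongly to unloaded monocyte-derived dendritic cells through HLA-DR. If one of mine does, insisting on an increase could cost me a good receptor. How often this happens isn't established, so all five get unloaded wells on every cell type.

I'll freeze some PBMCs and monocytes on Tuesday. Both present less efficiently than dendritic cells, so I'll deliver Ro60 as immune complexes, which work with much less antigen. That means at least an hour's premix with high-titer anti-Ro60 patient IgG, followed by a tenfold dilution to 2 µg/mL protein and 20 µg/mL IgG. Dendritic cell loading starts during overnight maturation. An unrelated complex and Ro60 with healthy IgG will be my loading controls.

Each well gets 50,000 reporters and either 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs. I'll split loaded and unloaded conditions between anti-HLA-DR and isotype at 10 µg/mL, and count GFP-positive reporters the next morning. I also need reporter alone, an irrelevant TCR and cognate peptide. Activity in either of the first two, silence with peptide or an unblockable signal sends me to troubleshooting.

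It would be tempting to call a blockable baseline endogenous Ro60. That is possible, but another peptide or an unshared donor DR molecule would look the same, so I won't assign a source.

Receptors with quiet dendritic cell baselines get scored there. Those with high, blockable baselines stay in the panel and get scored by a blockable rise over controls on quiet monocytes or PBMCs. If nothing is quiet, I'll hold that processing call and order another matched donor.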